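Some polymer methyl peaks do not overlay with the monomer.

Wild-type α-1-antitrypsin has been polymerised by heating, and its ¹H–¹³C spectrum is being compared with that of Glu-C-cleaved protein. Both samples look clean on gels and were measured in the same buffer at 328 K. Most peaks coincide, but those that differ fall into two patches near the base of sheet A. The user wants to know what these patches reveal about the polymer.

The likely cause lies in the monomer. Cleavage by Glu-C occurs at P5–P4, so the inserted strand stops four residues early. Neighbouring methyls can move by roughly 0.3 ppm, imitating an interface. High thermal stability or a similar crystal structure does not exclude this.

To fix it, remake the reference with a P1–P1′ cut. After a pilot reaction, incubate bovine chymotrypsin with about a 1.5-fold molar amount of antitrypsin at 37 °C overnight. Add an inhibitor cocktail effective against serine proteases, then run anion exchange (20 mM Tris, pH 8.0, 0–1 M NaCl). Select fractions containing only free cleaved protein by SDS-PAGE. Heavy losses to covalent complex are normal and worth accepting.

To confirm the diagnosis, repeat the spectrum under unchanged conditions and evaluate Δδ = √[ΔδH² + (ΔδC/4)²] against both monomers. Patches that vanish with the chymotrypsin product were due to strand length. If they persist, check the cleavage site by mass spectrometry before attributing them to polymerisation.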